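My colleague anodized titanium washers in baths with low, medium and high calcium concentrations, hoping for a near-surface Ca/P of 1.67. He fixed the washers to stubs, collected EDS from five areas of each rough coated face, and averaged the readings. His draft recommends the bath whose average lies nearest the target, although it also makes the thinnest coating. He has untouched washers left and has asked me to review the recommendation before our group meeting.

The recommendation is premature, because all the spectra were taken face-on. With coatings like these, that geometry can put Ca/P as much as 0.5 or so above what a section gives. More areas will not average the shift away, and it varies too much between coatings to calibrate out. His thin favorite deserves particular caution, since the beam may be sampling its inner titania-rich layer as well.

The essential revision is to rank the baths on the outermost 2 µm of polished sections. He should retain all three candidates and their spectra, and obtain thin-film diffraction patterns first. He should then saw the washers perpendicular to the coating, mount them in conductive resin, grind them, and finish with diamond and colloidal silica. Imaging must establish the layer thicknesses and show that the outer edge has not broken away.

For every bath, he needs at least three separate line scans running out from the metal, preferably on replicate washers. Suitable settings are 12 kV and 5,000–10,000×, with roughly three points per micrometer on thick coatings and ten on thin ones. Neighboring points share signal and do not count as repeats.

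In each profile, falling titanium and steady calcium and phosphorus identify the outer layer. The surface is where the latter two collapse into resin. He should measure 2 µm inward from there, stop short of the inner layer, and omit pores and resin. If his thin coating is only about 1 µm, he should use 0.5 µm and acknowledge some blending. Mean calcium atomic percent divided by mean phosphorus atomic percent gives one ratio per scan.

The new draft should show each bath's mean and spread beside the original readings, as wet preparation may leach calcium salts. Support for sectioning is still limited, so he should test the order against diffraction and use infrared to look for carbonate, which can lift apatite above 1.67.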